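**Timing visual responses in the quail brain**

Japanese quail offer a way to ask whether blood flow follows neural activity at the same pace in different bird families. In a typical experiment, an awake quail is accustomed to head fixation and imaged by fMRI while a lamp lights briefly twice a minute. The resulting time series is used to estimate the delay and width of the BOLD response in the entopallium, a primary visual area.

The conventional design is passive viewing, whose weakness is that a habituated bird tends to sleep through it. Trials with closed eyes should flatten the average, while excluding them can exhaust the data.

Attention must therefore be built into the trial. With ethical approval and a restriction period suitable for the species, water is withheld overnight and returned after imaging. During each 2 s light, pumps present a sip at the beak for 1 s and then withdraw it, and 28 s of darkness follows the light. No task is imposed. The pigeon volume, about 0.2 ml, may need reducing to delay satiety.

Neither motion nor reward activity justifies omitting the water. A rigid pedestal holds the skull practically still while the lower jaw moves. Reward activity is managed by recording drinking with a piezoelectric jaw sensor and confining analysis to the entopallium, located in a separate run. The estimate nevertheless describes light plus water, and isolating vision requires probes of each alone with eye monitoring.

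Support comes from practical observation of pigeons, so drinking, eye opening and head stability should first be verified in quail.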